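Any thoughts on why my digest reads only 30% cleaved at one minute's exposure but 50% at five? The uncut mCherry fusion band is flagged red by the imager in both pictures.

The red flag means the uncut band is saturated. Its signal is capped while the cleaved band keeps accumulating, so longer exposures inflate the percentage. The cleaved band's real share of the signal is probably below 30%.

Reimage with a series from about 1 to 30 seconds and quantify the longest exposure with no flagged pixels, using the raw file with background subtracted. Two unsaturated exposures should give the same percentage. If it still saturates, turn off binning. If the cleaved band gets too faint, rerun a twofold dilution series and check that the ratio holds.

Anti-mCherry blots can undercount free mCherry even when unsaturated, so actual cleavage may be much higher than that ratio. To check, leave the samples unboiled next time and image mCherry fluorescence directly in the gel, which avoids transfer bias and the extra fragments that boiling creates.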